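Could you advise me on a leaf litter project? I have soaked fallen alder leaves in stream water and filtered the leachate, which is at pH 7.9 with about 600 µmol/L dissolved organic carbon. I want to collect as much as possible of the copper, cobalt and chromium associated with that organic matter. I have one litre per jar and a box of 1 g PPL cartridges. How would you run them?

Adjust the leachate to pH 2 with trace-metal-grade HCl before loading. Untreated, most ligands stay charged and wash through, metals included. Acid releases some metal, but trapping roughly fourfold more organic matter outweighs that. In river water, expect about double the copper, quadruple the cobalt and tens of times the chromium, although copper and nickel stop benefiting at around half seawater salinity. Leachate may differ, so check replicates at both pH values against blanks. Describe your results as PPL-extractable at pH 2, because the original complexes may have changed.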